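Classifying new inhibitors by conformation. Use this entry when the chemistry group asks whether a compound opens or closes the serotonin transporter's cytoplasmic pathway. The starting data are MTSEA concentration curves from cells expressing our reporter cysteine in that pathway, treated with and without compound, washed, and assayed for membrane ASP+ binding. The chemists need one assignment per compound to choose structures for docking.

Rates taken straight from these curves could reflect reagent entry and misclassify compounds.

1. Repeat the MTSEA series at increasing digitonin doses, because membranes can restrict even millimolar MTSEA.
2. Normalize to reagent-free cells at each dose, and confirm that they retain specific membrane binding, because detergent itself can reduce signal.
3. Adopt the lowest dose giving maximal inhibition, so that entry no longer limits modification.
4. Only then compare k = ln(2)/(t × IC50), using seconds and molar units, with and without compound. Faster modification suggests a more open pathway.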